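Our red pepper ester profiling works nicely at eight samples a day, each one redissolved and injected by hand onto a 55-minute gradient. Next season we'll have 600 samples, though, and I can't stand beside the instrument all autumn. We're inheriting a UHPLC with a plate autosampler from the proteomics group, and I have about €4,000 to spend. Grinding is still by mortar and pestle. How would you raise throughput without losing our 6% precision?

I'd move your existing method onto the autosampler first, then spend the money on grinding. Even at 55 minutes, unattended running gives about 20 samples a day plus QCs, so 600 take roughly 30 run days. Check that the inherited system delivers analytical flow, since proteomics instruments are often nanoflow, that it has the detector you need, and that its seals and tubing tolerate your solvents. If it doesn't suit, a used autosampler for your present HPLC is the fallback.

Next, shorten the gradient. If you use C18, a 100 to 150 × 2.1 mm column with particles under 2 µm, at about 0.3 to 0.4 mL/min with 1 to 2 µL injections, should get you near 20 to 25 minutes. If you rely on C30 selectivity, keep it in a 3 µm format and accept 30 to 35.

I'd allow roughly €2,200 for a used mixer mill, €1,000 for a column and guards, and €800 for consumables. Mill freeze-dried tissue, or fresh tissue frozen in liquid nitrogen, starting with two 30 second bursts at 25 to 30 Hz. Homogenise a representative portion before weighing, then extract in batches of 24 with 0.1% BHT and an internal standard such as beta-apo-8'-carotenal, provided it is resolved.

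The biggest new threat to your 6% is the wait in the tray, where solvent evaporates and esters can precipitate or degrade. Proteomics trays usually run cold, so reset yours to 20 °C and rely on the BHT against oxidation. Very apolar diesters can lose much of their signal within hours when chilled, even with MTBE in the solvent. They probably crystallise, so a more soluble internal standard won't correct for it. Use capped amber vials in a plate format rack, or glass inserts with PTFE faced seals. Load one day's worth at a time and keep the remaining extracts dry under nitrogen at −80 °C.

Before the season, test separate vials of your most concentrated extract after 0, 12 and 24 hours in the tray, following each ester, since solubility varies with ester and solvent. If diesters fall but recover on warming and mixing, dilute or strengthen the solvent. Then compare about 20 samples by both methods and run six independent preparations on each of three days. During the season, inject a pooled QC from its own vial every ten samples, and freeze fruit whenever harvest outpaces you.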